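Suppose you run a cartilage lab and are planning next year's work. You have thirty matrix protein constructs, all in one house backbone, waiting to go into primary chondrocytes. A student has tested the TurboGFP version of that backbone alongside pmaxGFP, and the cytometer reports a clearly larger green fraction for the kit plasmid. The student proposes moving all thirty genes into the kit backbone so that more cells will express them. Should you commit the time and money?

Notice that those two test plasmids encode different green proteins. They are close relatives, but put nonaggregating TurboGFP into pmaxGFP itself and you should expect less light and fewer positive cells, because the faint ones vanish into autofluorescence. Now, what do you remove when you clone your matrix gene into that backbone? You remove its GFP, and possibly the whole advantage you were paying for.

So make one clone before you make thirty. Put the student's exact TurboGFP insert into the kit backbone, keeping its start context and position. Give chondrocytes equimolar doses of all three plasmids, gate with a nonfluorescent one, and repeat on different days.

Each day, divide the house vector's percentage by the new clone's, and do likewise for intensity. That is the ratio your budget depends on. If it is near one, these data give you no reason to move. If it is well below one, investigate the promoter and intron. Dividing the new clone's score by pmaxGFP's tells you the reporter's share, which existing evidence is too slim to predict for your cells.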